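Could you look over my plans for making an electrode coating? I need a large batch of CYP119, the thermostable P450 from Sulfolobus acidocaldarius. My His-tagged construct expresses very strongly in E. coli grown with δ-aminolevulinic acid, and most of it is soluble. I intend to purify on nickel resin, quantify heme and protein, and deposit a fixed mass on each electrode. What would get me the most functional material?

First, purify a little and divide moles of heme (pyridine hemochromagen) by moles of enzyme (Bradford). Nickel resin captures tagged protein with or without its cofactor, so you could be coating electrodes with empty enzyme. Overexpressed CYP152 P450s can be only half loaded even from supplemented cultures. Giving their lysates hemin brings them to about three-quarters. Your enzyme belongs to another family, where the benefit is unproven, so run this pilot if occupancy is low.

1. Clarify some lysate, precipitate nucleic acids with 0.1% (v/v) polyethylenimine, and centrifuge.
2. Assay total protein and split the supernatant, leaving one half untreated.
3. Give the other half hemin at 2% of its total protein mass, so 2 mg for 100 mg. Leave it for 16 hours, ideally chilled and covered. This is the essential step, when vacant sites can fill.
4. Spin both halves and purify separately on Ni-NTA, washing at 50 mM imidazole and eluting at 250 mM. Desalt each.

Scale up only if total activity rises along with occupancy, because hemin stuck to the protein surface also registers in the heme assay.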